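How quickly will one DNA strand push another off its partner? Rules from all-DNA reactions can promise ten times the real speed when the partner is peptide nucleic acid, a synthetic mimic, probably in part because its pairs are harder to break. A rule carries the properties of its original material wherever it goes.

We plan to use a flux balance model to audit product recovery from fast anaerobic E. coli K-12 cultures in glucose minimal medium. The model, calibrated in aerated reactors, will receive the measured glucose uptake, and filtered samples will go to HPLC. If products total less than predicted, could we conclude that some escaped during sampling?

Here too a rule has left home. Aerobic growth supplied the ATP maintenance charge, as DNA supplied the speed, and fermentation may inherit too high a value. The model would then ferment extra glucose to pay it, so the "escaped" products might never have existed.

Total maintenance is about 70 mmol ATP/gDW/h in fast aerobic growth, but about 20 anaerobically, with little dependence on growth rate. Replace it before auditing anything: start with the growth-associated term near zero and the non-growth-associated term near 20, and vary both. Findings differ between laboratories, so check the revised model against measured biomass yield, which does not depend on your product recovery.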